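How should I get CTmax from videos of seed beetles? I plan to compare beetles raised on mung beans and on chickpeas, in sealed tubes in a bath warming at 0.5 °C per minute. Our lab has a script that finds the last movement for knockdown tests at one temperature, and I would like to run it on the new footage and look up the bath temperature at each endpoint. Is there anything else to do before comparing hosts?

Score some of the new ramp videos by eye, from both hosts, however well the script performs at one temperature.

Performance in one assay does not predict even the direction of error in another. Adult male houseflies in submerged vials get early automated knockdown under constant heat, but high automated CTmax when the same noise threshold is used on a ramp. Black soldier flies also read high on ramps. Those patterns aren't established for beetles, so treat overestimation as the likelier error only until you have your own comparison.

For each beetle you watch, calculate script minus observer. Test for an overall difference between methods and for a method-by-host interaction, since the latter could create or hide a host effect. Also plot movement against temperature, and look at the footage whenever the endpoint trails well behind the main drop. On your ramp, just four minutes of delay adds 2 °C.

If the scores match, keep the script's values. If both hosts share an offset, state it and confine comparisons to the ramp. If they don't, score by eye, or revise the script and check again.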